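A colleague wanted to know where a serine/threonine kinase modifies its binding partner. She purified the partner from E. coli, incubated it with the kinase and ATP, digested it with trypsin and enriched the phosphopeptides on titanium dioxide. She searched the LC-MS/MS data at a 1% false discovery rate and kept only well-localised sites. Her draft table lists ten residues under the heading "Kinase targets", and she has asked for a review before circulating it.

Repeat the experiment with at least three kinase reactions and three containing only substrate and ATP, and credit the kinase only with sites that rise reproducibly above those controls. Bacterially expressed protein can yield phosphosites without added kinase, possibly through host phosphorylation, contaminating kinases or carryover. Enrichment makes these traces visible, and they could fill as much as half the table. Her search filters cannot reveal where a phosphate came from. Experience differs between laboratories, so she must measure the background in her own preparation.

1. Use one substrate batch, and add equal amounts of β-casein before digestion. Digest, enrich, measure and search all samples identically, injecting controls first.

2. Count the runs in which each site appears in each condition, pooling all peptides that cover it. Replication matters because background comes and goes. A site detected with probability p escapes n independent controls with probability (1 − p)^n. At p = 1/3, even three controls miss it 30% of the time.

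3. For that reason, extract each phosphopeptide's peak area from every run, even where it was not identified. Normalise to the β-casein phosphopeptides and compare the kinase-to-control ratio with replicate scatter.

4. Call a site kinase-dependent if it is reproducible with kinase and absent from controls. One that appears in controls but seems increased remains a possible target until quantification confirms the rise. An unchanged site cannot be attributed. Print the control results beside each entry.

5. Test important sites with radiolabelled ATP, comparing wild type with alanine mutants and including substrate-only and kinase-only reactions. Inactive kinase tests for contaminating activity, while omitting ATP shows whether the background predates incubation.

6. Check sequence coverage and examine gaps independently, for example by immunoblot, since real targets can be missed.

Until then, her heading should read "Sites detected".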